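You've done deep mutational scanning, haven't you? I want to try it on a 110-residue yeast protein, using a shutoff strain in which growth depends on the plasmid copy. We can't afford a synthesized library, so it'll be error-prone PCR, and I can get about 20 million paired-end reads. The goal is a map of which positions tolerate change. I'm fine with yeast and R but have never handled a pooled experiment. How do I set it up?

I haven't run experiments myself, but your system suits this well. I'd grow the pooled library with the genomic copy on and off, and sequence the whole 330 bp gene directly. Overlapping 2 × 250 or 2 × 300 reads let you skip barcodes.

- Validate the selection first. Wild type and empty vector should separate clearly after shutoff. Note how long depletion takes, and use a CEN plasmid with near-native expression, since overexpression hides mild defects.
- Aim for one to two nucleotide changes per gene. Mutazyme II gives a more even spectrum than Taq with manganese. A gene this short needs little template and sometimes a second round, so sequence twenty clones before scaling up.
- Collect about 100,000 clones in E. coli, then around a million yeast transformants, keeping the genomic copy on. Passage for a day or two to reduce cells carrying multiple plasmids.
- Run three independently transformed replicates. Sample at the start and about five and ten doublings after depletion, plus an endpoint without shutoff. Keep cultures in log phase and transfer at least ten million cells each time.
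- Amplify with plasmid-specific primers so you don't read the genomic copy, using plenty of template and minimal cycles. Include a pure wild-type plasmid to measure errors, and ask about staggered primers or PhiX. Thirteen samples gives roughly 1.5 million read pairs each.

DiMSum will take you from reads to fitness scores. Keep single amino acid variants with about 50 or more starting reads and counts well above the error control. Scale the scores so that early stops are zero and synonymous variants are one, then report each position's median and number of variants.

Expect only about six substitutions per position, often conservative ones, which is enough for a tolerance map. Flag positions with fewer than three, and fill important gaps with NNK primers. Freeze spare pellets at every passage, so you can sequence another timepoint if selection proves too strong or weak.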